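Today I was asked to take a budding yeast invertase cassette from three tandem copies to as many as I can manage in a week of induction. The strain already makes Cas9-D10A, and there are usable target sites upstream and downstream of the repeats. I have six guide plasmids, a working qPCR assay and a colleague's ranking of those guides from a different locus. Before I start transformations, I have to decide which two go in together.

I should combine one strong nick with a moderate or weak nick across the array. Taking both winners is tempting, but they could add less than expected or fail completely. The borrowed ranking may not hold here, so I will first measure each guide's copies gained per generation in this strain. Then I will give the best an opposite partner about a third to half as active, and also try a feeble one, which might still multiply its effect. That ratio has thin support, so I will keep whichever pair actually gains fastest.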